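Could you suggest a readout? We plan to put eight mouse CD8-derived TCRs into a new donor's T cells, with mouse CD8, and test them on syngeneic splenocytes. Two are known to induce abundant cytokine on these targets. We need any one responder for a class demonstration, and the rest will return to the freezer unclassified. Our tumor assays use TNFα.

Your plan resembles a counterscreen, where a signal requiring extra steps can conceal real activity. Kidney cells, for instance, can die without releasing their usual injury marker, possibly because shedding falls. Similarly, splenocyte recognition can give clear CD107a degranulation with hardly any TNFα, so TNFα alone cannot clear a TCR.

That does harm only when a missed responder matters. You may well miss some, but you need just one, have strong candidates, and are declaring nothing safe.

Use your TNFα assay. Coculture for five hours, blocking secretion after the first, and choose a TCR that reproducibly stands well above medium and irrelevant-TCR controls.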